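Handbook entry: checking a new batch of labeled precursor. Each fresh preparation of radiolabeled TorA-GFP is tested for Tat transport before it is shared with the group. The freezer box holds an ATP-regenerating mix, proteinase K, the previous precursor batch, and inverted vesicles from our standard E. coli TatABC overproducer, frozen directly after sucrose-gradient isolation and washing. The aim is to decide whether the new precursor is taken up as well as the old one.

Use the stock vesicles as supplied and run the standard protection assay. Adding the glycolipid MPIase is necessary for proteoliposomes assembled from solubilized membranes or purified Tat subunits, which contain too little of it. These stocks are intact native membranes and still carry theirs.

1. Thaw one vesicle aliquot on ice and divide it between the old and new precursors, so that membrane quality cannot bias the comparison.
2. Save a measured sample of each input, because labeling varies between batches.
3. Incubate at 37°C for 45 minutes with 1 mM ATP, 1 mM MgSO4 and regenerating mix to sustain the proton motive force. Include a protonophore tube to reveal energy-independent background.
4. Treat with 0.5 mg/mL proteinase K at 25°C for 20 minutes to digest external protein. Add detergent to a duplicate, since folded GFP can leave a resistant fragment that must not be scored.
5. Precipitate with trichloroacetic acid and run a gel. Count membrane-protected protein whether cleaved or not, because both forms have entered.
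6. Compare loading-corrected ratios of protected protein to input, and release the batch if they agree within normal replicate variation.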